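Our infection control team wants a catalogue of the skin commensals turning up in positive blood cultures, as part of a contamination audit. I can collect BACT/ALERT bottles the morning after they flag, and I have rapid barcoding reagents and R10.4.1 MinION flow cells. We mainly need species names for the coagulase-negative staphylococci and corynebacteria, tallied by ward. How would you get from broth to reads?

By the time a blood culture flags, its DNA is typically mostly microbial, with human sequence making up only about a third of bases. You therefore have little to gain from the customary host-removal step: about 60% more microbial data if it worked perfectly. You could also lose a run. At least one laboratory gets only dilute, dirty DNA and unusable nanopore output from MolYsis and QIAamp DNA Microbiome.

Collect each bottle within 28 hours of its flag and put 1–1.5 mL of broth, with no pretreatment, through QIAamp BiOstic Bacteremia. Should A260/230 come in under 2.2, or A260/280 under 1.8, clean the DNA with 1.8× AMPure XP beads. Barcode about twelve samples per flow cell, sequence without adaptive sampling, and run NoHuman on its default settings before assigning species.

Look at the human fraction and depth in your first pool. Provided microbial bases are the majority or you get enough depth in time, carry on, and simply run longer for thin samples. For this audit, buy BiOstic and leave depletion out of the budget.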